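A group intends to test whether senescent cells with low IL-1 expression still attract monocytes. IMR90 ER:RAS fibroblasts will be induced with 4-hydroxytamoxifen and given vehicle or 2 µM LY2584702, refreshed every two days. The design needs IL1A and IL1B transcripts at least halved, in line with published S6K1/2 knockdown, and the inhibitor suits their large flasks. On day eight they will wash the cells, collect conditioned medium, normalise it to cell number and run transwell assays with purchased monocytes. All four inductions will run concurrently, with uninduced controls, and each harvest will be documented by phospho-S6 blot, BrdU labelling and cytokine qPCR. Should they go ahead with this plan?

The interesting result would be that medium from inhibitor-treated senescent cells attracts monocytes as well as medium from vehicle-treated ones. They would get exactly that if LY2584702 had never lowered IL-1. The expectation that it will comes from knockdown, which removes both S6K proteins, whereas the drug inhibits catalytic activity and is chiefly characterised against S6K1. Residual S6K2 activity, or feedback over eight days, could sustain the transcripts. A weaker phospho-S6 band would show that the drug reached a target without establishing that IL1A and IL1B had halved.

Their qPCR would reveal this, so they are unlikely to draw a false conclusion. The trouble is when they would learn it. With all four inductions running concurrently in large flasks, the first evidence that the essential manipulation works arrives after every replicate has been spent, and possibly after the monocytes have been bought.

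If migration fell instead, the obvious alternatives would be fewer cells, escape from senescence, or drug acting directly on the monocytes. Normalisation addresses the first, BrdU labelling would reveal renewed proliferation, and washing before conditioning should greatly reduce carryover. Uninduced controls show whether there was any senescence-associated attraction to lose. S6K inhibition could also change other secreted factors, so a fall could not be attributed to IL-1 alone, but that limits the interpretation without undermining their question of whether attraction persists.

What needs settling in advance, then, is whether this drug produces the low-IL-1 cells they need. It may, but nothing stated demonstrates it, and finding out takes a few wells and a little over a week.

They should hold the large flasks and first run one small induction with vehicle or 2 µM inhibitor, alongside uninduced cells, using the planned feeding and collection schedule and measuring both transcripts and phospho-S6. If both transcripts are at least halved, they should launch all four inductions unchanged. If not, they should switch to S6K1/2 knockdown, accepting the inconvenience at that scale, because the inhibitor regimen would not be delivering the condition they want to test.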